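Vaccine developers might naturally expect a protein that survives a warm week in saline to survive in the finished formulation. But mixed with certain adjuvants, the additives that strengthen immune responses, some lose their recognisable surfaces within days, for reasons still unknown.

Mouse researchers face a faster surprise. Blood parked on ice for a couple of hours can lose most of its plasma arginine, probably through enzymatic conversion to ornithine. The mechanisms may be unrelated, but in both cases change continues after preparation ends.

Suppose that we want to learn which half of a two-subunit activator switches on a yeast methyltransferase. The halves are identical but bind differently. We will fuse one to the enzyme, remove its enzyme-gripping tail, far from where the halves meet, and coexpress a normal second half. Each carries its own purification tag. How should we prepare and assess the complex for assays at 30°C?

This experiment also relies on a mixture staying as it was made, when time can replace ingredients with their products. The designed complex is the vanishing arginine. Its ornithine would be fully normal activator, assembled from escaped second halves, which might restore activity and make a vital tail seem optional.

Such breakups follow the removal of partner contacts in similarly built GTPase complexes, and probably hide defects, so check for them here. Purify through both tags, keep early fractions containing equal numbers of the two chains, gel-filter cold and assay promptly. Then weigh the particles in every construct by size exclusion with multiangle light scattering, in assay buffer at 30°C. Normal activity shows that the tail is optional only if the mutant remains a single complex of the intended mass.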